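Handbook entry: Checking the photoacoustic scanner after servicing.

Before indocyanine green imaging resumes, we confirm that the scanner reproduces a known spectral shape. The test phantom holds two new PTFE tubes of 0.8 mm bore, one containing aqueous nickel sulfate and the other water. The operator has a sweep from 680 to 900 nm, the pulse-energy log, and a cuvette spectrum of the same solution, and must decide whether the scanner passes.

A hasty verdict based on raw amplitudes would mistake the laser's uneven output for a spectral fault. The routine energy-corrected comparison handles that.

The container becomes a concern when narrow PTFE holds aqueous indocyanine green, which adsorbs and apparently aggregates, giving a ring with a peak roughly 20 nm too red. This phantom holds nickel sulfate, which stays dissolved, and new tubing carries no leftover dye. Proceed normally.

1. Average the signal over each tube, keeping the regions fixed so that every wavelength samples the same volume.
2. Divide by the logged pulse energy, unless the software already has, because signal scales with delivered light.
3. Subtract the water tube's spectrum to remove the background from solvent and plastic.
4. Scale this curve and the cuvette curve to their maxima, since their units differ.
5. Overlay them, and pass the scanner if they agree within its usual repeatability. Otherwise, examine wavelength tuning, energy monitoring and absorption along the light path, because dye on the wall cannot explain a mismatch here.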